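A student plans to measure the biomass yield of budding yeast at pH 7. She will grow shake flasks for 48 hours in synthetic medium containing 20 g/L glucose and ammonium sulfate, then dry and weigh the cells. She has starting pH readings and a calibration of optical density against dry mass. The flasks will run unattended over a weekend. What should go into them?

Assimilating ammonium releases roughly one proton per nitrogen, so acid accumulates with biomass. Urea assimilation avoids that release, and cultures on urea drift upward, but can grow much more slowly.

Approximately, pH change equals net acid released divided by buffer capacity. Enlarging the denominator is costly, since about 35 mM citrate-phosphate already prolongs lag at pH 7.

Therefore shrink the numerator: supply 2.5 g/L each of ammonium sulfate and urea, which preserves growth. Then 16.5 mM Na₂HPO₄ with 1.8 mM citric acid suffices. Adjust, filter-sterilize and check the final pH, expecting up to half a unit's fall.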